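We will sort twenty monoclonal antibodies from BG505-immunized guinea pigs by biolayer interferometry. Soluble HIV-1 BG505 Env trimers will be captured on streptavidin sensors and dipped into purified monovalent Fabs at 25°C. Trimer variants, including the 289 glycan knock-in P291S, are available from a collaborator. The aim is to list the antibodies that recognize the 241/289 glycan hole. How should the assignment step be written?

Reviewers usually ask about avidity, but monovalent Fabs dispose of that. I would look instead at the temptation to let one ready-made variant decide. Where activities depend on common parts, removing one may remove others, and the whole deficit gets charged to the intended target. Legionella lacking an export adaptor also loses a core secretion protein in stationary phase, so even cargo that needs no adaptor appears to require it.

Here the bystanders would be antibodies to C3/V4, beside the hole. In neutralization assays P291S blocks them too, so escape does not establish hole specificity. The evidence is narrow, and the same behavior on sensors is a suspicion, but it would put false entries on your list. I suggest these steps.

1. Load parent and separate S241N, P291S and T465N trimers equally. Add mutants individually lacking glycans 339, 363 and 392, or altered at 357–360 or 396.
2. Include known hole and broadly neutralizing Fabs, plus a known C3/V4 Fab to check whether P291S blocks its binding.
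3. Provisionally assign the hole when S241N reduces binding and C3/V4 mutants largely do not.
4. Among C3-region losses, favor C3/V4 given 339/392 dependence and tolerance of S241N. Favor C3/465 when T465N is the only knock-in causing loss, although its discriminating power is unproven.
5. Leave P291S-only losses unresolved, and confirm hole candidates by negative-stain microscopy, because S241N can also block fusion-peptide antibodies.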